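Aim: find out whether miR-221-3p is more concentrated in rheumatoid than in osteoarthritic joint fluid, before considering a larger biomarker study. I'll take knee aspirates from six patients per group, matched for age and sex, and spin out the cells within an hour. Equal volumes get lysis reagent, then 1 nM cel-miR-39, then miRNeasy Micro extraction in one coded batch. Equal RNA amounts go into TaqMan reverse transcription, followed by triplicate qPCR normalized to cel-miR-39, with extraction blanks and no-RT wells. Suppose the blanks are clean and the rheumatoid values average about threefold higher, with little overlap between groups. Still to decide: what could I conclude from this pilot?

A fixed amount of cel-miR-39 added to equal fluid volumes goes through extraction and reverse transcription alongside the native microRNA. The ratio of miR-221-3p to spike therefore tracks copies per volume of fluid, corrected for recovery. Adjusting the RNA input afterwards scales target and spike together, leaving that ratio intact.

Could inflamed joints simply contain more microRNA of every kind? They could, and the spike would not remove that difference. This would matter for a claim that miR-221-3p is selectively enriched, but my question is whether it is more concentrated. Three times as many copies per millilitre answers that, whatever other microRNAs do.

With clean blanks, prompt cell removal and one coded batch, I could conclude that cell-free miR-221-3p is about threefold more concentrated in these rheumatoid fluids than in the matched osteoarthritic ones. That is roughly 1.6 cycles, well beyond usual triplicate scatter. Six patients per group gives only a rough effect size, but with so little overlap, the larger study to measure diagnostic performance is justified.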